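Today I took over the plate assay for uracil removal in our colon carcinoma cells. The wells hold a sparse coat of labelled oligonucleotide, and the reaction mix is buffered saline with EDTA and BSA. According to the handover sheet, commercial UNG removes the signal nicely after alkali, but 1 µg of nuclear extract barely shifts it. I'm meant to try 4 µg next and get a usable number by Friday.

Quadrupling the load alone would probably cut cleavage further. Beyond roughly 0.5 µg, other nuclear proteins seem to bury such scarce substrate, which commercial UNG on its own never has to contend with.

I'll first add 1 µg/ml herring sperm DNA to the mix, standards too, to draw those proteins away. Then I'll run 0.5, 1, 2 and 4 µg and use the range where calibrated activity tracks protein. The threshold is only approximate, so if activity per microgram still falls, I'll titrate the competitor at 4 µg, checking that the standards stay unchanged.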